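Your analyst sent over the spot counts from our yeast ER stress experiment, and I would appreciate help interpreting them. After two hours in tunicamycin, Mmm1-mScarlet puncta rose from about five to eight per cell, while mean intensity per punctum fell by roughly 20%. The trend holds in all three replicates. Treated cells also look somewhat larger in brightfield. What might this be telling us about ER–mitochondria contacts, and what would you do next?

My best guess is that ERMES is spread over more sites in bigger cells with more mitochondria, which need not mean that stress specifically promotes contacts. Tunicamycin delays division while cells keep growing, and a 17% increase in diameter gives 60% more volume, enough to explain your counts. Eight puncta at 80% intensity also amount to about 30% more punctate signal, assuming these are integrated intensities, so splitting of existing sites alone would not explain it.

The next possibilities are that mitochondrial fragmentation has redistributed ERMES into smaller clusters, or that cells really are making more contacts per length of mitochondrion. Some puncta may not be contacts at all, because Mmm1 is anchored in the ER and, when tagged, forms occasional foci away from mitochondria without its ERMES partners. Whether tunicamycin makes these more common is uncertain, so call your counts Mmm1 puncta for now. Detection could contribute too, since ER expansion changes the background, and picking up extra faint spots both raises counts and lowers the mean.

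Start with the images you have. Plot puncta number and summed, background-subtracted intensity against cell volume, comparing similar budding stages and treating each culture as one replicate. If treated and control cells fall on the same line, growth is a sufficient explanation. If treated cells have more puncta at the same size, across a range of detection thresholds, you have evidence that Mmm1 is reorganising.

Next I would image Mmm1-mScarlet with Mdm34-mNeonGreen and a blue matrix marker at 0, 30, 60 and 120 minutes, with a DMSO control and about 100 cells per condition per replicate. Score double-positive puncta per micron of mitochondrion, along with fragmentation. Count Mmm1-only puncta separately to see how much of the rise they explain, and check Mmm1 abundance by western blot. That blot matters because slower division gives mScarlet more time to mature, which can raise fluorescence without extra protein.

If the density of double-positive puncta does rise, try about 2 mM DTT as an independent stress, and use hac1Δ cells at early time points to test dependence on the unfolded protein response. Puncta brightness does not measure membrane apposition, so you would need electron microscopy before claiming a change in contact area.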